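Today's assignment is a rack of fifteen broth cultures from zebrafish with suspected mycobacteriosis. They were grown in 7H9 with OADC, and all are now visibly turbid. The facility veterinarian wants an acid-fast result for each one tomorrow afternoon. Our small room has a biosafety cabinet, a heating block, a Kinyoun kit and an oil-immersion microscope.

An empty slide will only mean something if the sample stayed on it. With ordinary heat fixation, much of this broth would leave in the rinses despite its albumin, and I could wrongly call a culture negative. The cabinet's germicidal lamp offers a remedy, because UV-C after heating makes that same albumin anchor the bacilli.

That sets my schedule. This morning I will make thin smears 1 cm across from 40 µL drops, dry them thoroughly and give them 2 hours at 65°C. This afternoon they will lie exposed, sample side up, under the lamp in the closed cabinet for no less than 4 hours. A crosslinker at 3.5 mW/cm² would take just 10 minutes. Staining follows tomorrow, with the usual precautions for live organisms.

Our lamp is untested, so one culture will also supply triplicates at 4, 6 and 8 hours, each beside a control under dark paper. Blind counts will show whether cells stay and still stain well. A sterile broth smear will help me recognise the additional red debris.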